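Identifiers earn their reputations in limited surveys, and often prove to be shared when other strains or stages are examined.

The standard typing PCR for Listeria illustrates this. Certain strains of serotypes 4b and 1/2a have lost or acquired marker genes, and now yield the bands expected of 1/2b. That serotype consequently appears commoner than it is.

In fruit flies, the driver moody-GAL4 is used to manipulate one class of glia at the brain's surface. Early in larval life it also acts in deeper glia, so surface cells may receive credit for effects arising elsewhere.

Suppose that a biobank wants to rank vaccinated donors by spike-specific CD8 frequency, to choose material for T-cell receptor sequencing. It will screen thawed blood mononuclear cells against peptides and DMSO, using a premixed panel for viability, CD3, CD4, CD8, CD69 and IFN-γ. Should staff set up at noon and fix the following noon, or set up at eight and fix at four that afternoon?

Like the bands and the driver, IFN-γ identifies its target only where no other population shares it. Here, as in the fly, timing matters. After 24 hours, IFN-γ secreted by specific cells has recruited MAIT, γδ and NK cells, which can constitute most producers. Since MAIT cells are largely CD8+, donors rich in them could outrank donors with more of the desired receptors.

This panel cannot separate them. Bystanders display CD69, and their dependence on the peptide response defeats DMSO subtraction. The longer schedule would need extra antibodies to exclude TCRγδ+ and Vα7.2+CD161-high cells before CD8 gating. Choose the same-day schedule, fixing at about eight hours, while production is still confined to conventional T cells.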